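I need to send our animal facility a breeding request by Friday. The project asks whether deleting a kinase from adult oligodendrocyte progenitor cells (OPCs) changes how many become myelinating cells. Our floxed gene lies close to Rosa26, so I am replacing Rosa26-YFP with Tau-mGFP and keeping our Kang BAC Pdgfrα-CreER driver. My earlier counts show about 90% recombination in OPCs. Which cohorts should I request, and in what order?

Request a pilot and two cohorts, and change the tracing driver first. With Tau-mGFP, the Kang line can label the CNS so broadly that individual cells are uncountable, even after one tamoxifen dose. This rests on limited experience, but you could lose an entire round of breeding.

Begin by importing the less efficient Rivers Pdgfrα-CreERT2 line, confirming its provenance. Pilot it with Tau-mGFP at days 7 and 30, including vehicle and Cre-negative controls. Expand only when GFP and PDGFRα staining shows separate lineage cells.

The first cohort comprises Rivers Tau-mGFP mutants and controls. GFP will mark some OPCs as well as their progeny, so check for equal OPC labeling before comparing the proportions with internodes.

The second comprises Kang mutants and controls without Tau-mGFP. Give them EdU at 0.2 mg/mL in drinking water for about 24 days from day 7, confirm nearly complete OPC labeling, and compare EdU-positive, CC1-positive cell densities. You need this cohort because Rivers reaches only about half of OPCs, which can dilute a phenotype. Allow animals for measuring deletion directly under both drivers.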